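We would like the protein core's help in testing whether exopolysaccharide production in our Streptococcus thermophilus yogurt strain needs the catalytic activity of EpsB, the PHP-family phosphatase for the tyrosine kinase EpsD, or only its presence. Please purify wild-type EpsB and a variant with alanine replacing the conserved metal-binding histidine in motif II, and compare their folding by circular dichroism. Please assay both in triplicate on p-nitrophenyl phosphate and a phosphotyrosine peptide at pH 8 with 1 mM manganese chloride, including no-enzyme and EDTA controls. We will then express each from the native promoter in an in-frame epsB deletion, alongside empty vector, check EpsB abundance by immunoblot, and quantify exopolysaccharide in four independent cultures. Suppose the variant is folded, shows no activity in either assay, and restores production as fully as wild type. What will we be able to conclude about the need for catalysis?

The conclusion depends on how far an undetectable activity lies below what the cell needs. Removing one histidine from a site with several metal ligands could slow EpsB a hundredfold or a thousandfold without stopping it. If our assays resolve about one percent of wild-type activity, a variant retaining a tenth of a percent would look dead.

I then ask whether that remnant could do anything useful. EpsB and EpsD come from the same operon, so their abundances may be comparable, leaving each phosphatase with few substrate molecules to serve. If wild type turned over once per second, purely as an illustration, that variant would still remove about two phosphates per enzyme in half an hour. That is on the scale of the EpsD pool, and polysaccharide accumulates over hours. Whether it suffices depends on how quickly EpsD rephosphorylates, which we don't know. Docking onto EpsD could also make the variant more effective than it appears on either small substrate.

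Other explanations worry me less. Metal starvation in the assay is unlikely, since 1 mM manganese should exceed the free concentration in cells and would tend to support a weakened site. Circular dichroism argues against gross misfolding, while the native promoter and immunoblot should prevent or reveal compensation by overexpression. I am also assuming that the empty-vector strain makes clearly less polysaccharide, since otherwise there is nothing to rescue.

With that result, I would be confident that production needs EpsB but does not need its normal phosphatase activity, as measured on these substrates, under your culture conditions. A structural role would be plausible, but I could not yet conclude that catalysis is dispensable.

I would go ahead with that narrower claim and add one measurement, a phosphotyrosine blot of EpsD from the three strains. If EpsD is as heavily phosphorylated with the variant as with empty vector, and clearly less so with wild type, full rescue would strongly support a role independent of catalysis. If the variant brings phosphorylation down towards wild type, residual activity remains a live explanation.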